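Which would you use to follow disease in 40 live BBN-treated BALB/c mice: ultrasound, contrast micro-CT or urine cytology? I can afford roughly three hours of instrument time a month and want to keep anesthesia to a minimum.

I'd use ultrasound. It shows bladder masses from around a millimeter, wall thickening and hydronephrosis with a few minutes of isoflurane and no contrast or radiation. Include both kidneys and look for dilated ureters every time, because BALB/c females on standard chow tend to develop renal pelvis or ureter tumors, often on one side, while the bladder looks normal.

Three hours allows only 4.5 minutes each for 40 mice, so scan 20 per month in alternating groups balanced by treatment and sex, starting around week 10 to 12. If you have females, start nearer week 8, since on 0.05% BBN they often decline before week 20. Clip fur beforehand and have a helper induce the next mouse. Use a 30 to 40 MHz probe, 1.5 to 2% isoflurane and a warm stage. An empty bladder looks falsely thick, so handle gently to avoid voiding and scan at similar filling. With practice, you may manage all 40 monthly.

From the first month, do weekly weights, palpation and urine dipsticks, and move any mouse with weight loss or persistent blood to the front of the queue.

Contrast micro-CT is better for locating an obstruction or finding lung metastases in a few selected animals, but too slow for this cohort. Cytology needs no anesthesia and is a fallback if you lose scanner access, though samples are sparse and inflammation confuses interpretation. Ultrasound misses flat carcinoma in situ and small upper tract tumors and can't reliably stage invasion, so keep histology of the bladder, both kidneys and both ureters as your endpoint.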